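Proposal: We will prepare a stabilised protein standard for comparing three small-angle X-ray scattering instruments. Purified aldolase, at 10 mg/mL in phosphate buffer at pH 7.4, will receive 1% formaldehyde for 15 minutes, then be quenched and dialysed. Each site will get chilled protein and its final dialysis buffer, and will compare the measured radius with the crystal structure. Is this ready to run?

Review: Background mismatch is the usual objection, but shipping the dialysis buffer answers it. My concern is that particles are being chemically fixed while free to collide. A reagent that ties each one together can also tie it to its neighbours. Isolated nerve terminals clump when fixed with formaldehyde in suspension, probably because its reversible reactions keep linking them. Your enzyme is equally mobile, so three sound instruments could all appear to overestimate size.

Please revise first. The 1% dose used on cells can aggregate purified proteins and disrupt assemblies within 10 minutes, whereas BS³ at 1-10 mM leaves scattering essentially unchanged for up to an hour. Use fresh 1 mM BS³ for 30 minutes and quench with 50 mM Tris, pH 8. Before shipping, overlay treated and untreated curves, and reject any batch with extra intensity below q ≈ 0.5 nm⁻¹.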